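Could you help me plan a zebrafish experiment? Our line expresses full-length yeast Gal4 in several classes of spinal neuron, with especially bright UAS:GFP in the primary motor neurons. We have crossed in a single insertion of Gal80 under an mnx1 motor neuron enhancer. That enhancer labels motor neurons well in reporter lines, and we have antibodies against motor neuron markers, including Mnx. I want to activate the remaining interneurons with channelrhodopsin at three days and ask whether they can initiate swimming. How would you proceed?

First establish which motor neurons still express the transgene, since a few could produce tail movements that you would credit to interneurons. Gal80 inhibits Gal4 by binding it. An enhancer that makes a visible reporter signal may supply too little Gal80 for a strongly driven cell, so its reported pattern can overstate what you have removed.

1. For each neuron class, record its brightness with the driver alone and whether it stains for Mnx at three days.
2. Pencil in loss for Mnx-positive cells with moderate drive, and retention for Mnx-negative cells. Your bright primary motor neurons are the leading candidates for escape, especially with a single Gal80 insertion.
3. Give most of your effort to imaging the very genotype you will stimulate, at the same age and copy number, alongside clutchmates without Gal80. Use identical settings and look at the channelrhodopsin's tag if it has one. Counterstain with your markers so that cell identity does not depend on fluorescence from the transgene.
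4. Inspect the ventral roots and the axons on muscle, as well as the somata. Counts vary between segments, but a labelled motor axon reveals a cell that escaped.
5. If any remain, try two Gal80 copies or an additional Gal80 transgene directed to those cells. Repeat the imaging on the resulting fish.
6. Base the conclusion on what is still labelled. If Gal80 abolishes the response, the cells that went dark are implicated. If the response survives while motor neurons remain labelled, you cannot yet assign it to interneurons.

My concern comes from fly clock neurons, where one copy of Cry-GAL80 shuts off DvPdf-GAL4 in some CRY-containing cells and spares others. That evidence is qualitative, and insufficient GAL80 is the likely but unmeasured cause. Your fish may show complete repression, and the clutchmate comparison will tell you.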